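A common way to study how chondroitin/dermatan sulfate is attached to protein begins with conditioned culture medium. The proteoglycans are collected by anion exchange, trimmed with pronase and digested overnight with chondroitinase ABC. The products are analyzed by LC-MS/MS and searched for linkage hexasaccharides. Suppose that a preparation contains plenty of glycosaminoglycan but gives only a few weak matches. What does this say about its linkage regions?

It says little until longer remnants have been sought. Nucleic acids are polyanions, so they co-purify with glycosaminoglycans, and they can inhibit the lyase. Octasaccharides can then predominate even after overnight digestion, unseen by a hexasaccharide search. This shift occurs in material from a rat insulinoma line and is a risk in similar preparations.

First, search again for remnants of six to fourteen sugars, including sulfated and sialylated forms. Match within 15 ppm, verify hits manually, and sum the intensity for each size.

If longer forms are substantial or the signal remains poor, clean a fresh portion before adding lyase. Incubate 20 µg of glycosaminoglycan with 20 mU benzonase in 50 mM Tris-HCl, pH 8.0, 1 mM CaCl2 and 2 mM MgCl2 for 2 hours at 37 °C. Heat-inactivate, spin at 500 × g for 2 minutes, and wash the supernatant three times with water on a 10 kDa filter (5000 × g, 5 minutes each).

Some longer remnants can survive cleanup, so keep the broad search, and base biological conclusions on the cleaned digest.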